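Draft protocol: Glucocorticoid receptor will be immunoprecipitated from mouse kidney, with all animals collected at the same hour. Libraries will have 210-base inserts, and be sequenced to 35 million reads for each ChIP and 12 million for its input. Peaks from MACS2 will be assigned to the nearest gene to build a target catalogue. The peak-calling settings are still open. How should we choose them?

Comments: Daily hormone rhythms would be the obvious worry, but collection at one hour takes care of them. Less obviously, a thinly sampled measurement could end up as the baseline for a well-sampled one. Sparse baselines have chance dips, and an unremarkable value looks high beside a dip.

Your input would be that baseline, because MACS2 uses it in place of the ChIP's own neighbourhood. In liver, supplying input can add many weak peaks, probably for this reason. For kidney that is only a suspicion, but it would pad the catalogue with doubtful genes. Don't assume that the input makes the list cleaner until you have tested it:

1. Fix the fragment length with `--nomodel --extsize 210`.
2. Call at `-q 0.05` with and without `-c`, changing nothing else, and remove blacklisted regions.
3. Compare counts, and be suspicious of a severalfold rise with input.
4. For shared and input-only peaks separately, compare summits with ChIP flanks, and motif frequency with matched random regions.
5. Keep the input if it mainly removes artifacts or adds convincing peaks. If it adds flat, motif-poor ones, annotate the no-control list, minus sites with obvious input pileups.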